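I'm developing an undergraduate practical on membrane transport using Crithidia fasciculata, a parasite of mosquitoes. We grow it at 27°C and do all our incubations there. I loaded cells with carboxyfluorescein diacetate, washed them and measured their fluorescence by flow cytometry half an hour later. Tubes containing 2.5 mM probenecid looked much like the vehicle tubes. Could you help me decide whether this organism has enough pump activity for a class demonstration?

Try a warmer assay before changing organisms. In Trypanosoma cruzi epimastigotes, inhibition that is faint at the 27°C growth temperature can become obvious at 37°C, probably because controls expel dye faster. That may not carry over to Crithidia, which may also tolerate heat poorly, so begin with a pilot.

1. Set up matching tubes at 37°C and 27°C, and check viability under every treatment. If warming injures the cells, try an intermediate temperature.
2. Titrate probenecid around 7.5 mM, since 2.5 mM may be too little. Also try about 600 µM indomethacin and 200 µM MK-571. These starting doses come from T. cruzi.
3. Test energy dependence with a 60-minute pretreatment in 40 mM azide, keeping those tubes and their controls in glucose-free PBS.
4. Give cells 30 minutes in 5 µM dye, chill a portion to check loading, wash, and allow 30 minutes for export. Include transport inhibitors in both incubations.
5. Score the percentage above the same-temperature control's 95th percentile, minus the control's own percentage.

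Teach the practical at whichever temperature gives clear separation in healthy cells.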